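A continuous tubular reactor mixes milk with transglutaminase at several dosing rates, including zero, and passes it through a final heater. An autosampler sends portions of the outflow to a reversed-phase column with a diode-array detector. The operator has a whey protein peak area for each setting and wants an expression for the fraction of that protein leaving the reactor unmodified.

A peak's area sums everything eluting there. Without enzyme, A₀ = kM₀, where M₀ is monomer concentration and k is detector response. With enzyme, A = kM + X, where X is extra signal, probably from cross-linked products. Therefore:

M/M₀ = A/A₀ − X/A₀.

Because X is unknown, A/A₀ can reach or exceed one while M falls. One equation cannot fix two unknowns, so measure M another way. Resolve each outflow by non-reducing SDS-PAGE, which moves larger products away from the monomer, quantify that band against standards, and divide by the zero-dose value.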